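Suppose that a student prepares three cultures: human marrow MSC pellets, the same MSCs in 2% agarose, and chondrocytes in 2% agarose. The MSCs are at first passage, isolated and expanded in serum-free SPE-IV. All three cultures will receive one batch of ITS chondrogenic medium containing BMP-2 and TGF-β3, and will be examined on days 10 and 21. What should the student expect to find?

Loss of potency through long expansion, a standard concern with MSCs, hardly applies at first passage.

More telling is that one minimal formulation must serve cells in two very different physical states. Survival depends on signals from both the fluid and the immediate surroundings. When the surroundings contribute less, a previously hidden shortfall in the fluid may emerge.

The pellet provides abundant contact, while agarose provides almost none. Which cell type will suffer cannot be deduced from this, and lost contact remains only a possible explanation. It is a matter of observation that chondrocytes cope and these MSCs may not. The student should expect differentiating pellets and living chondrocytes, but should be prepared for dying MSC disks by day 10. Seen only on day 21, those disks might suggest that MSCs cannot become chondrogenic in agarose.

They can, provided that they are kept alive, which a good pellet medium does not guarantee. The student should include 5% SPE-IV in the MSC disks' medium from the outset and at every change. Albumin-containing ITS+ cannot be assumed to substitute, because the protective ingredient is unknown. The size of the benefit is also uncertain, so the day-10 examination should compare live/dead staining in intact disks grown with and without the SPE-IV.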